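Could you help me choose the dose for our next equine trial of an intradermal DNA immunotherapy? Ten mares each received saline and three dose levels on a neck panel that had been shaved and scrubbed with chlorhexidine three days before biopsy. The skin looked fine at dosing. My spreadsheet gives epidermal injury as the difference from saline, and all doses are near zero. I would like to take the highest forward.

Before choosing, retrieve the raw saline scores. Shaved, scrubbed horse skin can remain microscopically ulcerated and inflamed for days while appearing healthy, so your zeros may mean that every site was damaged.

Have the slides reread blind. If the controls are ulcerated, that background could conceal injury from the top dose, and you cannot call it safe for the epidermis. In that case, pilot gentle clipping with shaving just before biopsy, an untested remedy, sampling prepared but uninjected skin and untouched skin too. Once controls are intact, repeat the comparison and select your dose.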